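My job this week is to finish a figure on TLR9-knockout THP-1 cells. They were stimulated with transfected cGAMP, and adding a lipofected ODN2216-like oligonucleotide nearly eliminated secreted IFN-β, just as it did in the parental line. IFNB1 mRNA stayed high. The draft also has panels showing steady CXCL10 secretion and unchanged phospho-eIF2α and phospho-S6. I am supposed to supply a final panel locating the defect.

What here actually measures protein synthesis across the cell? Nothing does. G-rich DNA can shut translation down without TLR9 and without changing either phosphorylation mark. CXCL10 can slip through that shutdown, so these cells could be badly stressed despite every control panel.

My last panel should show ribosome loading. I need both lines untreated, or given cGAMP with either the oligonucleotide or a mass-matched control whose end guanines are thymines. Viability belongs beside it.

I'll harvest near eight hours with 100 µg/ml cycloheximide and put the cytosolic lysates on 10–50% sucrose gradients. The 254 nm traces will tell me whether polysomes are lost overall.

The traces cannot explain why two cytokines diverge, so I'll also cut four fractions, add the same foreign RNA dose to each, extract and run RT-qPCR. For each endogenous transcript, I'll plot 2^(Ct_spike − Ct_target) divided by the four-fraction sum. If CXCL10 climbs onto heavier polysomes while IFNB1 drops to lighter fractions, the legend should describe shutdown with selective escape. If loading is normal, I'll pursue secretion, degradation and assay artifacts.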